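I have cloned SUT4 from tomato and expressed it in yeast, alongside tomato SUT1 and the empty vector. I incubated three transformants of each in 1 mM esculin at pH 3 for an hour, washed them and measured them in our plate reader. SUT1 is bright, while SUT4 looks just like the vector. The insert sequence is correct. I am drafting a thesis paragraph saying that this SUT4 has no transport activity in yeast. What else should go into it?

Repeat the assay at 8 mM esculin before you write that paragraph. SUT4-type transporters generally have low affinity, and 1 mM can leave a working one entirely at background. Uptake follows v/Vmax = S/(Km + S), where S is the substrate concentration. With an illustrative Km of 8 mM, the protein runs at 11% of its maximum at 1 mM and 50% at 8 mM. If that maximum is small, the lower rate is invisible. Your bright SUT1 shows only that the conditions suit a high-affinity protein.

1. Prepare 8 mM esculin, with 1, 2 and 4 mM for comparison, and check that it stays dissolved. Include the empty vector at every concentration, since background can rise too.
2. Use 25 mM phosphate or citrate at pH 5, because pH 3 may weaken SUT4 uptake. Avoid high calcium, as 50 mM calcium chloride is strongly inhibitory.
3. Resuspend each cell pellet in 200 µL of esculin solution and shake for 60 minutes at 30 °C.
4. Spin at 1,300 × g for five minutes and wash twice with 200 µL of buffer.
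5. Read at 367 nm excitation and 454 nm emission, and divide by OD600. Choose a concentration that reproducibly separates SUT4 from its matched vector control, then optimize the pH.
6. Repeat with 20 mM sucrose present during uptake, using glucose and sorbitol as separate controls. Specific uptake should fall distinctly more with sucrose. With so modest an excess, a drop of roughly half is reasonable.

The 8 mM starting point rests on thin evidence from potato SUT4, and other labs have had mixed results, so let your own series decide. More esculin is unlikely to help if the protein never reaches the plasma membrane or does not accept esculin. If it stays at background, try radiolabelled sucrose before calling it inactive.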